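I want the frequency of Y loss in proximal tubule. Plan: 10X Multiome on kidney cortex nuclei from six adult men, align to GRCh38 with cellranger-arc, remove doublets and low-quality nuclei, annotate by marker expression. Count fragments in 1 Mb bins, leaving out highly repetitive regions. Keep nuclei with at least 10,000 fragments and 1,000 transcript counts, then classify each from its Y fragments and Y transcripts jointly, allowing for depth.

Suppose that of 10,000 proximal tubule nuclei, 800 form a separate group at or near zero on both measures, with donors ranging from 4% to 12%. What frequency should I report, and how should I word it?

I should report 8%, with the donor range. The wording can be: "Loss of Y, inferred jointly from chromatin accessibility and gene expression, was detected in 8.0% of proximal tubule nuclei passing quality control (800 of 10,000), ranging from 4% to 12% across six adult men."

The main alternative is that these nuclei have a Y that sequencing missed. Y transcripts alone could easily drop out at 1,000 counts. However, if Y supplies roughly a few tenths of a percent of fragments, even a nucleus at the 10,000-fragment cutoff should yield a few tens of them, so landing near zero by chance would be rare. The classification also allows for depth, and the 800 form a separate group on both measures, whereas undersampling would give a continuous tail. Dropout cannot plausibly account for them. The occasional Y read within that group is expected from ambient material or mismapping.

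The men are the biological replicates, so I will list each donor's percentage and nucleus count beside the pooled figure.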